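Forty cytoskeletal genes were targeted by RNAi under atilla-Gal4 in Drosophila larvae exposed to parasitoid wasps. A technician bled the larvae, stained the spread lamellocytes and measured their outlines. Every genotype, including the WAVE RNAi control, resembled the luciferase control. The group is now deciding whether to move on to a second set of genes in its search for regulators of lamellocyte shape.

**1. Can the first set be crossed off?**

Not yet. The atilla-Gal4 driver is relatively weak and begins only as lamellocytes differentiate, so target proteins may have persisted. The control cannot settle this, because lamellocytes look normal even when WAVE or Arp2/3 is depleted.

**2. How should the screen be repeated?**

The group should use Tep4-Gal4, a progenitor driver that also outshines atilla-Gal4 in lamellocytes, with at least two hairpins per gene. RNAi against frl, Rac2 or Cdc42 should produce star-shaped cells and so validate the assay. After an hour of spreading on concanavalin A, Atilla-positive cells from third instars are compared with luciferase controls for area and circularity (4π × area / perimeter²).

**3. What would make a negative result convincing?**

Antibody staining should show the target largely gone from lamellocytes but retained in nearby plasmatocytes, with Atilla unchanged. This matters because depletion has been demonstrated for Frl and WAVE and cannot be assumed for other proteins. Crosses that yield few lamellocytes need retesting with a later driver.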